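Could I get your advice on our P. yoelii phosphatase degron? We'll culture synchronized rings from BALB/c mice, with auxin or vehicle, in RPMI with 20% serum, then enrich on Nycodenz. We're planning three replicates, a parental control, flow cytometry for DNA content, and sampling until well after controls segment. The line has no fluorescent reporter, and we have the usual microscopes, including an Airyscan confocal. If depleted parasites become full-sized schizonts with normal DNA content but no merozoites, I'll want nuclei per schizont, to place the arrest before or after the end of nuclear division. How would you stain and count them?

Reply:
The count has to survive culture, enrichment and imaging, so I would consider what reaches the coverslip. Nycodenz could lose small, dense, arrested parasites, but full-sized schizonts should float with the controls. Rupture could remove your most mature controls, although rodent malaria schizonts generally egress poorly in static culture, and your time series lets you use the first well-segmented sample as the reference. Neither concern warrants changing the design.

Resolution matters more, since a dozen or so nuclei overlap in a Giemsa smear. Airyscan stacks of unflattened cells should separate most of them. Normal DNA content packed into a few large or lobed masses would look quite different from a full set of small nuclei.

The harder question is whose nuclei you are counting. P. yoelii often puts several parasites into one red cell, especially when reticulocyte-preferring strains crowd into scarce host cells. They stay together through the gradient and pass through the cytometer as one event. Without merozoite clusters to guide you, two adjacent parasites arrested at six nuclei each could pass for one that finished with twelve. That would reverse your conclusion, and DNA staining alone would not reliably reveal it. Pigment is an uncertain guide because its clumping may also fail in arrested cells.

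Even within one parasite, though, does each DNA mass have a nucleus to itself? Plasmodium segregates its chromosomes inside an intact envelope, and the last nuclear division accompanies segmentation, the very step your parasites would lack. An undivided nucleus could therefore hold two well-separated masses. However sharply Airyscan resolved them, you would risk a nearly normal count in a cell that never finished dividing.

I would split each sample, counting nuclear bodies on a Giemsa smear and, separately, DNA foci with Hoechst. Score about a hundred schizonts per stain, condition and replicate, using the same bins and excluding red cells that may hold several parasites. Check that the two counts roughly agree in segmented controls. With normal DNA content, many foci but few Giemsa nuclei would suggest segregation without the final division. Low counts by both would suggest impaired segregation, and control-like counts by both would point to segmentation alone. Since overlap in the smear can merge separate nuclei, report both counts as consistent with an arrest point, and image the envelope before asserting that division failed or finished.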